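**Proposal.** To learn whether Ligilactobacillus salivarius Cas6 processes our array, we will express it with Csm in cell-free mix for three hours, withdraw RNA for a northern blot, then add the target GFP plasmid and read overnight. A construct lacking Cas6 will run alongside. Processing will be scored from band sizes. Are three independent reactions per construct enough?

**Review.** Extract nucleases could produce misleading bands, but the construct lacking Cas6 covers that.

The staggered addition caught my eye, because scheduling can hide an activity from a downstream readout. Expressing Csm ahead of its reporter can erase repression, for unknown reasons, although the same step helps Cascade. That is why repression screens should start with all plasmids together and include early targets.

To mislead you, however, the effect must reach the measurement on which your conclusion rests. Your GFP may well stay bright, but your answer comes from RNA removed before the reporter enters, and nothing afterwards can change those bands. Three independent reactions are reasonable for this yes-or-no question. Keep the schedule as written.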